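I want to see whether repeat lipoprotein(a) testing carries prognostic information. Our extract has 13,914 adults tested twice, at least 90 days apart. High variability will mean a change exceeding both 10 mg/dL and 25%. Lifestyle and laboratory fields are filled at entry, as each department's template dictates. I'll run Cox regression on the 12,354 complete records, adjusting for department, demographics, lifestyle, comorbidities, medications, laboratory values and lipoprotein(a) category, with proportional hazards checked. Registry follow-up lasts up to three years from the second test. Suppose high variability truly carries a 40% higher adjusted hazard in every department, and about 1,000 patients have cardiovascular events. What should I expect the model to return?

If I imagine this model giving the wrong answer despite clean diagnostics, the first step I revisit is dropping 1,560 incomplete records, about 11% of the extract. A proportional hazards check cannot see who was excluded. Bias could arise if completeness depended on later outcomes, for example if smoking history were filled in only after an infarction, particularly if that happened differently in the two variability groups.

Here, though, the fields are filled at entry according to departmental templates. Missingness therefore follows department, which is in the model, and subsequent events cannot cause a record to become complete. Exclusion changes the mix of departments, and could even remove one entirely, but that would shift the target estimate only if the effect differed between them. It is 40% in every department. A meaningful distortion would need substantial additional selection related to both variability and prognosis, and nothing in this process suggests that.

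Next I wonder about timing. Patients must survive until their second test to be classified, so counting the interval between tests as follow-up would introduce immortal time. Starting the clock at the second test avoids this, and the result simply applies to people who reach retesting.

That leaves ordinary sampling uncertainty. If events are lost roughly in proportion to records, I retain about 890, ample for this adjustment set. Assuming for illustration that a fifth of patients are highly variable, the standard error of the log hazard ratio would be roughly 0.08, or a little more given correlation with lipoprotein(a) category.

I expect an adjusted hazard ratio near 1.4, with a 95% interval of roughly 1.2 to 1.65, very likely excluding 1. A rarer flag would widen that interval. Using complete records should cost only about 6% in standard error without materially biasing the estimate, so the planned analysis should recover the prognostic association.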